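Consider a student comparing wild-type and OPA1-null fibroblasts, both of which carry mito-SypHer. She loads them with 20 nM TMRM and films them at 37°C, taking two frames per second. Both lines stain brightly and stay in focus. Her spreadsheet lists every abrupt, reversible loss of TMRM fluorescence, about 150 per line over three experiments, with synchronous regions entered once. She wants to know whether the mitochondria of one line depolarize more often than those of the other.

A mitoflash is the matrix pH response to a brief depolarization, and a depolarization can occur without it. This matters whenever SypHer flashes are counted as a stand-in for electrical events, because loss of OPA1 can remove nearly all flashes while the potential keeps dropping as usual. Such work calls for recording both probes together, finding events in TMRM, and reporting their frequency alongside the fraction that flash.

This student's entries, however, are already TMRM events. A depolarization reaches her spreadsheet whether or not the pH responds, so the ordinary comparison of rates answers her question.

She should divide each cell's count by the minutes observed, keeping cells without events as zeros. She then summarizes each line within each experiment and reports the difference with its uncertainty. No correction for missing flashes is needed.

Laboratories have had mixed results on how these events behave, so she should let her own replicates show whether the lines differ. As usual, she should also check her detection threshold against each line's baseline noise.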